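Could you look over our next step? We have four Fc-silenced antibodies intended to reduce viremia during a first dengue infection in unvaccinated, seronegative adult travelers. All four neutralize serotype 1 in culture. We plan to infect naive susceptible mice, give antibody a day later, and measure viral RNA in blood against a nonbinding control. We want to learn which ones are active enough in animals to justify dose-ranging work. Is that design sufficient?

Your design suits that question. I would ask for more if you were treating antibody-enhanced disease, where a candidate appears to compete with antibodies already in the patient. In that setting, the serum used in the model can determine which candidates succeed, and rejection should rest on human immune sera. Your travelers are seronegative, so there are no preexisting dengue antibodies for the model to reproduce.

Randomize the mice among the four candidates, the nonbinding Fc-silenced control and, if available, an antibody known to work. Set group sizes from the variability of your viremia measurements, and decide beforehand what reduction would justify further work. Use equal doses, sample on the same days, and keep the analyst blind to treatment. Compare log viral RNA with the nonbinding group, reporting confidence intervals and allowing for the four comparisons. Record weight and clinical scores under your usual humane endpoints.

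Take forward whichever antibodies meet your threshold. Good neutralizers often look alike against virus alone, so let the dose-ranging work separate any ties.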